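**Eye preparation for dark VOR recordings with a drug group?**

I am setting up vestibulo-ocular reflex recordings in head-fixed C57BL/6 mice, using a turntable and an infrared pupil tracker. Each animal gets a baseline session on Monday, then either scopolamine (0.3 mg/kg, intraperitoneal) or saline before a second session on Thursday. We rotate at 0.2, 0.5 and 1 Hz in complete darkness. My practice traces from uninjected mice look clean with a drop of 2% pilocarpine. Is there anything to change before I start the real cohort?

**Best answer**

Your traces come from software that finds the pupil's edge and follows its center. In darkness the pupil widens until the lids hide that edge, so you shrink it with pilocarpine, which stimulates muscarinic receptors on the iris sphincter. Scopolamine blocks those very receptors, and pilocarpine alone is reportedly insufficient under it. Expect dilation within minutes, lasting an hour and a half or more. Extra pilocarpine or carbachol would face the same block, with more systemic risk.

You should also weaken the opposing muscle, the adrenergic dilator. Brimonidine, an alpha-2 agonist, does this by reducing noradrenaline release.

1. Treat the recorded eye with brimonidine 0.2%/timolol 0.5% (Combigan) plus pilocarpine.
2. Give both to every mouse on Monday and Thursday, including the saline group. Otherwise you cannot separate the drops' effects from scopolamine's.
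3. Pilot in darkness under scopolamine. An unvalidated starting point is 1–2 μL of brimonidine/timolol at injection, then a similar volume of 1–2% pilocarpine five minutes later. Wick away the excess each time, and record about 15 minutes after the second drop.
4. Settle on the smallest dose that preserves tracking, and aim to finish within 90 minutes of injection.
5. Log pupil diameter and correct your calibration for it, since the groups may still differ.
6. Monitor alertness and temperature. Brimonidine can sedate, lowering gain, and timolol can slow the heart. Check for this by comparing the combination with pilocarpine alone in saline-injected mice.
7. Calculate gain as eye amplitude divided by table amplitude, comparing groups at matching times because retesting alone can lower it slightly. Scopolamine itself can roughly halve gain, so a low value need not mean bad tracking.

The combination's advantage rests on reported experience rather than comparative pupil measurements, so measure diameters with and without the added drop during your pilot.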